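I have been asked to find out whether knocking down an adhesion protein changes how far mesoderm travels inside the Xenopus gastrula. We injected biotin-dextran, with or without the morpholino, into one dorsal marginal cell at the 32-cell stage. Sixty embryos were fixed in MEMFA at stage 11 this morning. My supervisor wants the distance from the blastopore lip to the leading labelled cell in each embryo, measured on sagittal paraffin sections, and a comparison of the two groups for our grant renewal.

The usual schedule for something this small would give it about 30 minutes in xylene, since long exposure is supposed to make tissue brittle. But these embryos are packed with yolk, which may exchange solvents slowly. Any alcohol left inside would keep wax out, and the centre would crumble. My leading cells lie right against that yolk. If they fall out, I will measure to the next surviving cell and underestimate migration.

So I will **clear overnight**, which is reported to improve sectioning at these stages.

1. I will make sure the embryos have had at least one hour in MEMFA, then leave them in 70% ethanol for 24 hours.
2. I will dehydrate for one hour in absolute ethanol and one hour in absolute isopropanol.
3. Starting in the evening, I will clear in pure xylene for 12–16 hours at room temperature.
4. Next morning I will infiltrate with paraffin at 65°C for one hour, embed, and cut at 8–10 μm.
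5. I will pass the slides through xylene, absolute ethanol and 70% ethanol for two minutes each, then wash in Tris-buffered saline at pH 7.5.
6. Biotin-dextran survives this processing, so I will detect it with streptavidin–alkaline phosphatase at 1:5,000, overnight at room temperature.
7. I will wash, equilibrate in phosphatase reaction buffer at pH 9.5, and develop overnight in 10% BM purple at 4°C in the dark.

The support for long clearing is qualitative and the explanation is untested, so spare siblings go first. Their vegetal yolk should stay in place and their blastocoel roofs should be intact. A soft centre would make me suspect incomplete dehydration, clearing or infiltration before I shortened the xylene.

Once the spares cut well, I will process both groups together and take one distance per embryo from intact sections near the midline.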